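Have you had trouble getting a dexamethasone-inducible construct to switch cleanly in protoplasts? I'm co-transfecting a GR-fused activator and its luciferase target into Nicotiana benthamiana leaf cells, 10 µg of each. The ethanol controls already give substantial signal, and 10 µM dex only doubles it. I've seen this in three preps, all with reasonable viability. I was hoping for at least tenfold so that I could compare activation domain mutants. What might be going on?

The likeliest cause is too much activator. Strongly overexpressed GR fusions can escape HSP90 retention and enter the nucleus without dex. Try 0.1, 0.3, 1 and 3 µg against 2 to 5 µg of reporter, keeping total DNA constant with empty vector.

Include a reporter-only control. If that is nearly as bright as your ethanol wells, the target promoter itself is leaky, so use less reporter or a quieter minimal promoter.

Luciferase accumulated before treatment can also compress the ratio. Add dex about two hours after transfection or, for live readings, include luciferin throughout recovery.

If leak persists, drive the activator from a weaker promoter, or compare the domains as GAL4 fusions without GR. Either way, use a subsaturating dose and check protein levels so that the mutants compare fairly.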